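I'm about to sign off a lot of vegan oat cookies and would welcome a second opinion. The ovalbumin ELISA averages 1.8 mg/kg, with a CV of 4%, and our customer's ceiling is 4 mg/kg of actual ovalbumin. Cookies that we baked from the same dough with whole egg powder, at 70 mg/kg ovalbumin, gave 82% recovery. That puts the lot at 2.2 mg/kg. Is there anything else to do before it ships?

Hold the lot. It fails if recovery is under 1.8/4, or 45%, and trace egg in cookies may return only 35–40% even when concentrated references return 80%. Your figure could be half the truth, whatever the CV. That estimate has a narrow basis, so test your recipe. Dose dough to yield 0, 2, 4, 8 and 20 mg/kg once baked, assay replicate extracts with the lot, and interpolate its content between the adjacent references. Ship only if it undercuts a separately prepared 4 mg/kg cookie's reading by more than your uncertainty.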